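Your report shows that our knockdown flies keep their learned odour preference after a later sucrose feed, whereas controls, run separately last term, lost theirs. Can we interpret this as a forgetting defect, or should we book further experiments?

Book further experiments, because this doesn't yet establish a forgetting defect. With controls run last term, genotype is confounded with food batch, starvation, season and handling, any of which could change the effect of a feed. Check where each group was fed, too. A brief sucrose feed can weaken sucrose memory in a housing vial yet leave it intact in the T-maze or with a new odour present.

First run the knockdown alongside both parental controls, each with and without the feed, interleaved on the same days and scored blind. Give every feed in housing-type agar vials with no added odour. Plan on roughly ten to twelve reciprocal replicates per group and test the interaction between genotype and feeding. Include an immediate memory test, since stronger initial learning can resemble resistance to forgetting. If the genotypes behave alike, the original difference was probably between terms.

If it holds, the main alternative is hunger. Sated flies normally stop expressing sugar memory without losing it, so a knockdown that eats less or stays hungry would give the same result. Measure intake with dyed sucrose, check sugar responsiveness at test, and starve separate fed groups again before testing them against controls with equally old memories. If the control preference returns, it was suppressed, and your phenotype is probably motivational. If it stays lost while the knockdown's persists, with intake and hunger matched, impaired memory devaluation becomes a reasonable interpretation, though the control memory may be unexpressed rather than erased. An independent RNAi line and adult-only knockdown would then be worth the time.

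Until then, the report should say only that knockdown flies retained their preference after feeding, with concurrent controls pending.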